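Reads that fail to align are easily mistaken for rubbish. In bacterial RNA libraries, many can be real short inserts, which possibly diffuse into the gel slice intended for longer ones. The sequencer reads through them into adapter, and software requiring an end-to-end match discards them, undercounting their start sites.

A related error affects deletion calling in single cells. Ideally, all reads from the deleted chromosome copy support the call, but faulty alignment makes occasional reads appear normal. Allowing one exception rescues many true deletions, provided that other checks control artefacts. Both strict rules describe an ideal specimen and penalise real ones for differing from it.

**Worked case**

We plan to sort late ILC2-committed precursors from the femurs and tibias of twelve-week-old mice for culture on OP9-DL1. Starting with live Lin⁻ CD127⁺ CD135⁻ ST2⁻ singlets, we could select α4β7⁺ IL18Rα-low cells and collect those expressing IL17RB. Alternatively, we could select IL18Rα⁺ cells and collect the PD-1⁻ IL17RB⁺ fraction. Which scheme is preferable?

The first scheme encodes an ideal precursor, which keeps a progenitor marker and sheds a marker of uncommitted cells. When real cases depart from an ideal, the losses fall systematically on them. Its two gates correspond to the full-length match and the unanimous reads, and would make late precursors seem almost nonexistent. Unlike deletion calling, however, this cannot be repaired with a little tolerance, because most of the target lies outside the gates.

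The second scheme follows the actual timing. Expression of α4β7 diminishes as IL17RB appears, whereas IL18Rα loss marks maturation after ST2 is acquired. Sort Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells without an α4β7 gate, using fluorescence-minus-one controls. Culture them with 20 ng/ml IL-7 and 50 ng/ml SCF, and check at five days that most progeny are CD25⁺ ICOS-high ILC2s.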